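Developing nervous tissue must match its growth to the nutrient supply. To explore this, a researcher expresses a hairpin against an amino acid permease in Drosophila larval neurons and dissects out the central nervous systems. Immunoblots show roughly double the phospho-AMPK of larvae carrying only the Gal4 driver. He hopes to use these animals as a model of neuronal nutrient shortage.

Most people would first try a second permease hairpin. That addresses sequence-specific off-targets, but any response to hairpin expression itself would recur. In adult heads, even a targetless neuronal hairpin can raise phospho-AMPK two- to threefold. Whether larvae respond likewise is untested, so measure it. Drive a matched luciferase hairpin with the same Gal4, rear all larvae together, and run their extracts on shared gels. Using normalized signals, luciferase over driver-only estimates the artifact, while knockdown over luciferase estimates the permease effect. Test the latter ratio directly before adopting the model.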